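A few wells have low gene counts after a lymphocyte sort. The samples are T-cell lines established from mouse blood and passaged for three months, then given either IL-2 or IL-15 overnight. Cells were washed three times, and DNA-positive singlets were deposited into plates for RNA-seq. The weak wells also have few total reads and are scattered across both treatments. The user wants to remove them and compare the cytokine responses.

Three months of passaging means that these cells came to the sorter from a culture with no remaining red cells. That matters because freshly prepared blood leukocytes can be sorted together with red cells or reticulocytes, which a DNA gate does not exclude. In fresh preparations, a large minority of otherwise acceptable wells may carry globin, and a per-well globin covariate is appropriate. Here, the original red cells have long since died or been diluted away, and T-cell cultures produce no new ones. There is no reason to build globin tiers.

Proceed with ordinary quality control. Scattered wells with few reads and few genes are consistent with missed deposition, damaged cells or failed library preparation. Plot total counts, detected genes and mitochondrial fraction, and remove the clear failures using the same criteria for both treatments. Check that losses are not concentrated on one plate. Then normalise the remaining wells and test IL-15 against IL-2, accounting for plate and treating the independently established lines as the biological replicates.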